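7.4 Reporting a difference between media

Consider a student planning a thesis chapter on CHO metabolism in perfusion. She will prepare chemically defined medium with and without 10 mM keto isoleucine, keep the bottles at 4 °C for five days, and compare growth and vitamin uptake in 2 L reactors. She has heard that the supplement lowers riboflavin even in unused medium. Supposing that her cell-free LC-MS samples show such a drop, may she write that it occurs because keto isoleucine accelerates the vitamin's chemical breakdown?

She should present that as the likely explanation, stopping short of calling it a fact. The drop itself can be stated directly. In one defined CHO formulation at 4 °C, this dose leaves about a third of the riboflavin signal before cells are involved, a figure that indicates scale and is too rough for correcting data. Faster breakdown fits well, especially as the related keto leucine can hasten riboflavin breakdown in water. A smaller peak, however, does not identify a reaction or say whether it needs light.

Her uptake results depend chiefly on knowing how much riboflavin each culture receives. She should proceed as follows.

First, she should sample both finished media just after mixing and after five days, keeping some portions in foil and others under normal lighting. Each sample should be quantified by standard addition: spike portions with known riboflavin concentrations, plot signal against the addition, and divide the intercept by the slope. This accounts for the supplement's influence on the instrument response.

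Second, she should measure each reactor's inlet during the run and calculate

q = [D × (Cin − Cout) − r]/Xv.

Here D is perfusion rate, Cin and Cout are that reactor's inlet and outlet concentrations, Xv is viable cell density, and r is the loss rate in cell-free medium under culture conditions. Using the control's Cin for a depleted medium credits cells with consuming vitamin that never reached them.

Third, she should try to close any gap. Loss confined to lit portions calls for trying shielding, while loss under foil calls for trying last-minute supplementation or a riboflavin top-up. Once a repeat assay confirms matched levels, any remaining growth difference is independent of the shortage.

If standard addition confirms the drop, she should write: "Keto isoleucine lowered riboflavin in cell-free medium, most likely by accelerating its chemical breakdown."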